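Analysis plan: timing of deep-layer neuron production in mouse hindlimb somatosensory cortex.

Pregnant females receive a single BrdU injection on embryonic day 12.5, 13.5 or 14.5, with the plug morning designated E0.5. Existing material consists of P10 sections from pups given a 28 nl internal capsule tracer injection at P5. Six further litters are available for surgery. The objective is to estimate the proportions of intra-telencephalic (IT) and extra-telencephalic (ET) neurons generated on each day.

**Classification.** IT identity will require retrograde labeling from the corpus callosum. Young IT neurons broadly extend axons there, often temporarily, whereas traced ET neurons almost never do.

Unlabeled cells in the existing sections will remain unassigned. Small capsule injections chiefly reach the E13.5 cohort and leave out the non-callosal E12.5 cohort. Treating the remainder as IT would create a false early wave of IT production and could invert the order of the classes.

**Surgery.** Pups will be injected at P5, ahead of major pruning. The tract will be filled directly, since cortical deposits reach only some crossing axons. Starting sites are 1.0 and 1.4 mm posterior to bregma and 0.5 mm lateral. Each will receive about 460 nl of 0.5% fluorescent cholera toxin B, distributed 1.05–1.35 mm deep, at up to about 9 nl per second. Pilot brains collected after two hours must show confinement to the tract, or coordinates will be revised.

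**Quality control.** The contralateral cortex will be assessed at P10. Because underfilling exaggerates the ET share, inclusion requires tracer in most upper-layer and layer 5A neurons and roughly 30% of layer 5B and 6 neurons. CTIP2-positive cells should be largely spared. A subset of pups will receive a second color subcortically, with almost no double labeling expected.

**Outcome.** Among excitatory neurons in each layer and cohort, we will calculate:

IT fraction = cells with both BrdU and callosal tracer / all BrdU cells.

Deep-layer cells without callosal tracer will be presumptive ET. The E14.5 cohort is essential, as it supplies most layer 5 IT neurons and about half of those in layer 6.

**Limits.** Completeness of deep-layer labeling is less certain than its specificity. Cells negative for both tracers will therefore be tabulated separately and tested for TLE4. No conclusions will be drawn about ET subtypes or adult connections.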